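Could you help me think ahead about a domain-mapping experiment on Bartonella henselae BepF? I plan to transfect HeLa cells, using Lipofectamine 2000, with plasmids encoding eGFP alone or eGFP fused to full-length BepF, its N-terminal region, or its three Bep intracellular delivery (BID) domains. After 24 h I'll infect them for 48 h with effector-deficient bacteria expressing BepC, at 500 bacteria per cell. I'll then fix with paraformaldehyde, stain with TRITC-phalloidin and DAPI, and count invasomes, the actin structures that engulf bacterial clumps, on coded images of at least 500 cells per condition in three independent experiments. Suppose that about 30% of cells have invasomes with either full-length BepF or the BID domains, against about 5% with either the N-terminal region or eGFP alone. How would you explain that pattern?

The inactive fragment needs the most scrutiny, because an unstable N-terminal fusion would also score at background. It would have to be largely absent or misfolded to hide activity comparable to that of full-length BepF. Green fluorescence in the same images would reveal poor expression, and an anti-GFP blot would reveal cleavage. More importantly, degradation of that fragment could not explain why the BID construct works without it.

Unequal transfection could shift the percentages, since untransfected cells dilute the response. However, producing a sixfold gap that divides four constructs exactly by whether they contain BID domains is unlikely, and comparing similarly green cells addresses it. Lipofectamine and the heavy inoculum are shared with the eGFP control, which remains at 5%.

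The likeliest explanation is that the BID region carries BepF's invasome-promoting activity and is sufficient, alongside bacterially delivered BepC, to reproduce the full-length effect. The N-terminal region is dispensable in this assay. Because transfection bypasses secretion, the BID domains must be acting inside the host cell, beyond any role in delivery, plausibly by altering Rho-family GTPase control of actin. Testing each BID domain separately would show which ones carry the activity.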